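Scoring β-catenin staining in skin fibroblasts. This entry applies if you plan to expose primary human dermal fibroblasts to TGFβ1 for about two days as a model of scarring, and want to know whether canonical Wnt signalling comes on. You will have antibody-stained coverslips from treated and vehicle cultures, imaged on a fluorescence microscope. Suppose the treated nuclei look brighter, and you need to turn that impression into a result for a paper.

The usual first move is to set a nuclear brightness threshold and count the cells above it as activated. That count also rises when β-catenin merely builds up throughout the cell. In CCD-18Co intestinal fibroblasts, 48 hours of TGFβ causes just such a build-up with no activation of canonical Wnt transcription. Not every lab finds the same, and the pattern is not established in skin cells, so check your cultures directly.

**Set up the comparison.** Keep serum identical across vehicle, TGFβ1 and 5 µM CHIR-99021. Take coverslips and RNA at 48 hours and at an early point, such as 6 hours, so that a short-lived response isn't missed. Prepare APC knockdown and non-targeting siRNA cultures for imaging at 48 hours.

**Measure both compartments.** Define the nucleus with DAPI and the cell with a whole-cell stain. Remove the nuclear area from the cell area to obtain the cytoplasm. Record mean β-catenin intensity in each, and do the same on secondary-only coverslips for background.

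**Take the ratio.** Divide (nuclear mean − nuclear background) by (cytoplasmic mean − cytoplasmic background). If both corrected signals double, the result stays the same, while a shift toward the nucleus raises it. Compare treated and vehicle cultures within each experiment, and give both intensities with the ratio.

**Test transcription.** Quantify AXIN2 mRNA before making any claim of activation. Avoid relying on LEF1, TCF7 or dephosphorylated β-catenin, which can increase while canonical transcription stays off.

**Act on the outcome.**

- If AXIN2 doesn't respond to CHIR-99021, or the ratio doesn't respond to APC knockdown, sort out that control and repeat before accepting a negative.
- If AXIN2 goes up with TGFβ, activation is likely even with a flat ratio. Confirm it with a TOP/FOP reporter.
- If both controls respond, and TGFβ gives brighter nuclei with no increase in the ratio or AXIN2, describe the result as β-catenin accumulation without detectable canonical Wnt activation.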